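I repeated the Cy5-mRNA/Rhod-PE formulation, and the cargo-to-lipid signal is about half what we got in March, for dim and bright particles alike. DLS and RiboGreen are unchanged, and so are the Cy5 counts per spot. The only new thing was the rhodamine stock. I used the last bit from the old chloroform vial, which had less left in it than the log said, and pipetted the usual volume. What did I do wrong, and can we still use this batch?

Almost certainly, chloroform had evaporated from the old vial, so your usual volume delivered about twice as much Rhod-PE. That explains the missing volume and why the ratio halved across all particles while Cy5, size and encapsulation stayed the same. The mRNA loading should be unchanged, and the batch is very likely usable.

To confirm it, dissolve equal amounts of this batch and the March batch, if any remains, in 1% Triton X-100 and compare rhodamine fluorescence on a plate reader. The detergent removes self-quenching and FRET, so you should see about twice the signal. Without March material, use standards made from fresh Rhod-PE in the same detergent. If the dye content turns out normal, check the rhodamine channel's laser power, exposure and gain with reference beads.

What you can do with the batch depends on the experiment:

- Cargo per particle, colocalisation and expression measurements should be fine, provided the dye is still around 1 mol% or less. Brighter labelling may reveal more small particles and shift the apparent empty fraction.
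- For comparing cargo-to-lipid ratios or rhodamine-based uptake with March, apply a measured correction factor. Check that intact and dissolved samples give similar factors, since self-quenching can make brightness rise less than dye content.
- Sizing from rhodamine intensity needs a new calibration, or the particles will look too large.
- For FRET, dequenching or a strict replicate of March, remake the batch, because dye density affects the result directly.

For the next formulation, open a fresh stock and divide it into single-use amounts in amber glass vials with PTFE-lined caps. Dry these under nitrogen or argon, store them at −20 °C, and redissolve one in a known volume when needed, so that evaporation in storage no longer matters. If you prefer a liquid stock, weigh the vial after each use and again before the next, letting it reach room temperature before opening. Any drop in weight warns you to recheck the concentration by absorbance.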